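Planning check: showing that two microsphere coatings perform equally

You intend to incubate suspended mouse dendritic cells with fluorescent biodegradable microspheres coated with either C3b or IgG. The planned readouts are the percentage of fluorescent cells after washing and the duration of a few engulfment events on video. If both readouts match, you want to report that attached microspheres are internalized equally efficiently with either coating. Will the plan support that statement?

**Problem.** It will not. Timing successful events omits particles that never enter, and a positive cell may carry most of its particles outside. Human neutrophils without serum engulf pipette-delivered C3b and IgG beads with similar mechanics, yet internalize a smaller share of bound C3b beads in suspension. Whether your dendritic cells and microspheres show such a gap needs checking.

**Correction.** Match the opsonin densities and label the particle surfaces with an Atto647 oligonucleotide. As a starting point, borrow the neutrophil conditions of ten particles per cell, shaken for 25 minutes at 37°C. Stop on ice and split. Treat one portion with 1 µM final complementary quencher oligonucleotide and the other with buffer for ten minutes on ice. Fix, run flow cytometry, and verify that quenched free microspheres lose their signal.

**Interpretation.** Subtract cell background from both means, then divide quenched by unquenched. Percent positive remains unsuitable even after quenching, since one internal particle keeps a cell positive. Base the claim of equal efficiency on these ratios, paired within each cell preparation.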